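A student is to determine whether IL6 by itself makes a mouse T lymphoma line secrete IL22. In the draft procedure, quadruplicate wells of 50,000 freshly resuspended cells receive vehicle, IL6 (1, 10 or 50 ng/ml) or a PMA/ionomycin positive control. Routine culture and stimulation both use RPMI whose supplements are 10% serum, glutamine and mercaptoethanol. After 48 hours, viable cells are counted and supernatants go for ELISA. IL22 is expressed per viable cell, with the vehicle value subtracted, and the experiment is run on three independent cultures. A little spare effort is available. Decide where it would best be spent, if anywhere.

Fifty thousand cells in a typical 200 µl well start at 250,000 per ml. Two or three doublings bring them to one or two million per ml, which is dense by the end but generally tolerable for a lymphoma line over 48 hours. Counting viable cells keeps a modest growth or survival effect of IL6 from being read as induction. Fresh resuspension removes nearly all previously secreted IL22, and the vehicle wells measure whatever the cells make unprompted.

The doses run from about 50 pM to over 2 nM, spanning the range in which responsive cells normally signal. At the top dose there are several million IL6 molecules per seeded cell, against perhaps thousands of receptors, so depletion is not a serious concern. Detection also looks adequate. An ELISA threshold near 20 pg/ml corresponds to 4 pg per well, or only a few thousand molecules per seeded cell over two days. Any substantial secretion should clear that, and PMA/ionomycin provides a test of whether the line can make measurable IL22.

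The remaining question is whether the medium supplies a partner stimulus, since subtracting vehicle would not remove synergy. Serum contains TGF-beta, but mostly in latent form, and RPMI is relatively poor in the aromatic amino acids that give rise to aryl hydrocarbon receptor agonists. No cytokine, conditioned medium or activating antibody is added during either maintenance or stimulation. A response would therefore show that IL6 is sufficient as the only added stimulus in ordinary culture, which is the reasonable meaning of the question. Removing serum would introduce a survival problem while answering a different one.

Quadruplicate wells cover pipetting variation, and three independent cultures show whether the result repeats. The spare effort is not needed here, and the student should run the procedure as drafted.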